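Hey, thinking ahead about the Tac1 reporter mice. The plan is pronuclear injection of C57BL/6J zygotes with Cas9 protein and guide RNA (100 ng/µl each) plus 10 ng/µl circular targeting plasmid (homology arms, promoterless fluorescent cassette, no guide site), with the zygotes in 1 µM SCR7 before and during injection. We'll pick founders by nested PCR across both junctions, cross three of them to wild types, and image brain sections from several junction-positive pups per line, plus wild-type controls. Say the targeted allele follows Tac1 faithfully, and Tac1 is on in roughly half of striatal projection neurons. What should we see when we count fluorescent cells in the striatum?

The main thing I'd consider is random integration of the donor, since junction PCR confirms the targeted allele without excluding extra copies. To distort your counts, though, an extra copy would have to integrate, be inherited with the knockin and be expressed in the striatum. An uncut circular plasmid integrates relatively inefficiently, and a promoterless cassette generally needs to land favourably in an active gene, or gain enough promoter activity from its homology arm. Unlinked copies would also segregate among the pups. An occasional odd animal or line is possible, but the same misleading pattern in three independent lines is very unlikely.

Founder mosaicism is the other possibility, and it could well lower the fraction of pups that inherit the allele. It won't dilute the labelling in the animals you image, because a pup that inherits the knockin carries it in every cell. One copy should be enough to mark the cells expressing Tac1.

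So you should see fluorescence in roughly half of the striatal projection neurons, consistently across pups and lines, with only background autofluorescence in wild types. These will be mainly the D1-expressing, direct-pathway neurons, intermingled with unlabelled D2 neurons. Because projection neurons make up about 95% of striatal neurons, expect roughly 45 to 50% of NeuN-positive cells, or about half of DARPP-32-positive cells. The fraction of all DAPI nuclei will be lower because it includes glia. If one line departs clearly from the others, check its donor copy number.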